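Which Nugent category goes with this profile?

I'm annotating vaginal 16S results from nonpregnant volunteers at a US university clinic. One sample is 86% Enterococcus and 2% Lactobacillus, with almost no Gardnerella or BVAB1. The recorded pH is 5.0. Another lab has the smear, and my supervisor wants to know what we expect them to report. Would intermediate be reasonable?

Your best bet is 0–3, although a higher score is possible. Intermediate is what the rules suggest, with four points for no lactobacilli and zero for cocci. Yet when smears are paired with sequencing, low scores are the commonest outcome for Enterococcus dominance, and also for Staphylococcus dominance.

The reason hasn't been tested. Your 2% says little about rods per field, and readers might also count other Gram-positive cells as lactobacilli.

Confirm the subtype by matching your taxon names to VALENCIA and computing θ = Σpq / (Σp² + Σq² − Σpq) for your proportions p against each centroid q. If IV-C2, the Enterococcus subtype, gives a strong and clearly highest match, predict low. Don't let the pH overrule that, since you should expect over half of such samples to exceed 4.5.

Data on this subtype are limited, so keep the other lab blind to your prediction and compare afterward. If you disagree, request separate counts of rods and cocci. Even a low result won't demonstrate Lactobacillus dominance or vaginal health.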